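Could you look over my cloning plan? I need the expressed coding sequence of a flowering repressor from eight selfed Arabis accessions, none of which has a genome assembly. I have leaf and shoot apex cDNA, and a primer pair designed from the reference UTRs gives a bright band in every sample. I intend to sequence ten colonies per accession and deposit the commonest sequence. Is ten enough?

A second forward primer matters more than extra colonies. Even a selfed plant can splice duplicated first exons onto shared downstream exons. If their 5′ UTRs differ, your primer may favor the rarer transcript, giving a bright band and the same misleading majority every time.

1. Search the reference for additional first exons, including many kilobases upstream. Copies identical there may differ in your plants.
2. Design two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream. Run each separately with your reverse primer on all eight accessions, keeping leaf and apex apart.
3. Clone every product size and sequence about twelve colonies per reaction. Tally reactions separately, grouping by coding sequence and UTR together. Look for any singleton among the other primer's clones.
4. Deposit a single sequence only if both primers support it and no alternative recurs, splice variants aside. Otherwise, sequence the genomic locus and upstream region, assign transcripts to copies or alleles, and deposit every confirmed form.

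Agreement is reassuring, although both primers could still miss a divergent copy.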